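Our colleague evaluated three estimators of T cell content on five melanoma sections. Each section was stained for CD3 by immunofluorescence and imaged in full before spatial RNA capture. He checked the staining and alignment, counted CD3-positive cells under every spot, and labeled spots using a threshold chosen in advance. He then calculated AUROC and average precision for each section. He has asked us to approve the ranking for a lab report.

The analysis is appropriate, and he can go ahead.

What matters in a benchmark like this is how a spot came to be called negative. When the reference consists of hand-drawn regions, a negative is merely a spot that nobody outlined. Whole infiltrates can go unmarked, and an estimator that detects them is charged with false positives. Such labels call for a second reader to grade the disputed spots blindly, mixed with outlined and random controls.

His labels come from a CD3 count at every spot, on the same section and independent of the RNA estimates. Each negative was therefore measured and found to fall below the threshold. No tissue became negative by escaping an annotator's attention, so an extra round of regrading is unnecessary.

High estimates at CD3-negative spots should count against the estimator in the ordinary way. He should keep the labels, state the threshold, and present the ranking with both scores for each section, so that readers can see how consistently the order holds.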